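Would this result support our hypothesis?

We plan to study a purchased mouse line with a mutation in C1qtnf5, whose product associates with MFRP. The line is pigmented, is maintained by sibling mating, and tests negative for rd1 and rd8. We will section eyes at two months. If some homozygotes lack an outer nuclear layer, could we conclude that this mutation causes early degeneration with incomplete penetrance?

You would be assigning an outcome to the one alteration you know about, in a stock that is otherwise largely unexamined. Backgrounds can produce such outcomes themselves. A protein purified from E. coli may already bear phosphate, probably added by the bacterium, and so falsely appear to be a target of the kinase under study.

Likewise, a recessive passenger in your line could damage some siblings and spare others. It would mimic incomplete penetrance and overstate your mutation's effect, so the conclusion would be premature.

Commercial Mfrp rd6 colonies can harbour just such an allele, Pde6b rd10. It escapes rd1 assays, and homozygotes lose the outer nuclear layer by six weeks. I can only suspect it in your line, so sequence Pde6b exon 13 in the founders and breed from noncarriers. Follow the first litters by optical coherence tomography at four and six weeks. If a severe subset appears without rd10, compare whole genomes of affected and unaffected relatives before crediting C1qtnf5.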